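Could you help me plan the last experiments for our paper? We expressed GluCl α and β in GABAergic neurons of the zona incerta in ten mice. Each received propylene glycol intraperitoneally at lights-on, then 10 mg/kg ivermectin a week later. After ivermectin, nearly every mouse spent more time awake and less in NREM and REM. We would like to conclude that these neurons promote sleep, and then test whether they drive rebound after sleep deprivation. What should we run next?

Please draw no conclusion about these neurons yet, even a tentative one. Ivermectin at 10 mg/kg can produce that whole pattern in mice lacking a functional channel, and can do so just as consistently. Report that your result matches the drug's own effect. The neurons may still regulate sleep, and this is how I would find out.

1. Prepare a control group with identical surgery and only the β subunit, which makes no working channel.
2. Settle the dose, which matters most. In the controls, collect 24 hours of baseline EEG/EMG and at least 48 hours after each candidate dose. Begin with 5 mg/kg, which can silence cells without measurably disturbing control sleep. Don't halve it again just for safety, because 2.5 mg/kg may be ineffective. Accept a dose only if no state shifts and the confidence intervals rule out changes comparable to your expected effect.
3. Verify silencing at that dose in α+β mice on day two, using electrophysiology or c-Fos with a GABAergic marker.
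4. Inject both groups with vehicle first and ivermectin afterward, always at lights-on, and record four days each time. Examine every light and dark phase separately so that a delayed or night-only change isn't averaged away.
5. Calculate the silencing effect as (ivermectin − vehicle) in α+β mice minus (ivermectin − vehicle) in β-only mice, and test the group × treatment interaction.
6. Put the β-only mice through the deprivation experiment too, with vehicle and with ivermectin. A dose that leaves baseline sleep intact might still change rebound.

To learn whether your existing effect exceeds the drug's, you can also give controls vehicle and 10 mg/kg on your original schedule. There is no standard correction to subtract. Support for these doses is limited, so let steps 2 and 3 decide what works for your strain, channel variant and cells.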